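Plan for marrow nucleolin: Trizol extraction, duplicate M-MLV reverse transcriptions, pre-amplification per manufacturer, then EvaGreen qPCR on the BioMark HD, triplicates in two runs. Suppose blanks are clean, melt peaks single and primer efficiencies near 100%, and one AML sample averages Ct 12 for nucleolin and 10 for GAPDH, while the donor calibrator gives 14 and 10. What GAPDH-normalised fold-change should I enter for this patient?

Let's walk the RNA through the tubes. Trizol releases it, but can also carry over phenol, salt and genomic DNA. Phenol and salt, like any heparin from collection, can inhibit M-MLV and the polymerase, but both genes share that tube, so we expect most of the effect to cancel. DNA could add GAPDH pseudogene signal with an innocent melt peak. However, a few gene copies per cell compete poorly with hundreds of transcripts, and a no-RT well would confirm that.

Next we ask whether pre-amplification or the chip could favour one amplicon. They could, but a consistent bias affects patient and calibrator alike and divides out, as do differences in EvaGreen brightness and losses to the chamber walls. To invent our two-cycle gap, nucleolin would need to amplify roughly 10% better per cycle, over a typical 14 cycles, in just one sample. With identical primers and matching GAPDH values, that is unlikely. Cts of 10 to 14 are also normal on this instrument after pre-amplification.

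So we have a ΔCt of 12 − 10 = 2 for the patient and 14 − 10 = 4 for the donor, giving a ΔΔCt of −2. We enter a fold-change of 4.0 relative to the donor calibrator.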